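# Digesting heparan sulfate can raise vesicle attachment even when heparin lowers it

When extracellular vesicles from uninfected Hs27 human fibroblasts attach to cells of the same line at 4°C, digesting heparan sulfate (HS) from either the cells or the vesicles raises binding about 2- to 2.5-fold. Yet these vesicle preparations bind heparin, a more sulfated relative of HS, and soluble heparin partly blocks their attachment. Competing with a soluble mimic and removing the native molecule point in opposite directions.

The usual approach takes heparin blocking as evidence that HS is the receptor, then designs the digestion experiment to measure a loss. But a soluble competitor can block attachment without its surface counterpart being the receptor. If you set untreated samples near the top of the detector's range, a rise can saturate the signal and look smaller than it is.

HS may act as a barrier by repelling negatively charged surfaces or by covering better binding sites. It is also possible that the enzyme treatment itself makes surfaces stickier. Either way, the assay needs room to measure an increase.

Results differ between labs, and HS aids attachment in some other systems, so check the direction in yours. Compare equal vesicle doses on mock-treated and heparinase-treated cells at 4°C, in paired repeats with identical, unsaturated imaging settings.

**What to do**

- Digest the cells and confirm HS loss by immunostaining. On Hs27 cells, a mixture of heparinases I and III works at 1.2 and 0.6 milliunits/mL, respectively, for one hour at 37°C.
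- Bind labeled vesicles to chilled cells, then wash, fix and image. For digested cells and their controls, 5 × 10^10 vesicles/mL for one hour works.
- Set detector gain so that the brightest condition stays below saturation. This is a workable way to capture a rise.
- Judge the role of HS from digestion rather than heparin competition.

The increase isn't established for other cell lines, for vesicles from infected cells, or for uptake, which cold binding does not measure. Where digestion is already known to lower binding for your vesicles and cells, an assay built to measure loss is fine. Otherwise, leave room for a several-fold rise as well as a fall, even when heparin blocks attachment.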